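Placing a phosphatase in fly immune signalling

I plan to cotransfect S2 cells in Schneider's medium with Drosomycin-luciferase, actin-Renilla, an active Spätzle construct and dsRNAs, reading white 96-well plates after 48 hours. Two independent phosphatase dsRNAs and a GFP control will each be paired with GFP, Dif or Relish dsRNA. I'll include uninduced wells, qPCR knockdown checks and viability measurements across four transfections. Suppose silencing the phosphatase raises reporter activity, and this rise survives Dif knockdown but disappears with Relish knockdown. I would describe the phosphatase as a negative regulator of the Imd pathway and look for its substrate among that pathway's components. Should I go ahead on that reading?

Light from this reporter reflects activity at the Drosomycin promoter, which can respond to Dif, Dorsal and Relish. I therefore need to work out whether a phosphatase with no role in Imd signalling could give the same pattern.

Some alternatives seem unlikely. Two independent dsRNAs make an off-target effect improbable, viability measurements and the raw Renilla values should expose a shrinking denominator, and pairing with GFP dsRNA controls for dilution of the silencing machinery.

The Dif result troubles me more. Active Spätzle drives Toll, and S2 cells also express Dorsal, which can carry that signal when Dif is depleted. A rise that survives even an excellent Dif knockdown therefore does not exclude Toll, and qPCR cannot address that redundancy.

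Losing the rise with Relish knockdown is not decisive either. Relish can contribute to Drosomycin transcription alongside the Toll factors, including through heterodimers, so removing its basal activity could flatten an increase that began upstream in Toll. Findings on whether this Toll readout depends on Relish vary between labs, but I cannot rule it out. A phosphatase restraining Pelle or Cactus degradation could thus produce both observations. The uninduced wells help, since a rise that needs Spätzle would point towards Toll, but a rise without it could reflect released basal activity in either pathway.

I would not yet start an Imd substrate search, because I am fairly sure these data leave a real risk of choosing the wrong pathway. I would describe the phosphatase as restraining Relish-dependent Drosomycin reporter activity and make two additions. First, I would pair its knockdown with MyD88 or imd knockdown, separating the pathways above their shared promoter. Second, I would test a Diptericin reporter without Spätzle, with and without DAP-type peptidoglycan. If that response increases, and the original rise needs Imd but survives loss of MyD88, the Imd search becomes well justified.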